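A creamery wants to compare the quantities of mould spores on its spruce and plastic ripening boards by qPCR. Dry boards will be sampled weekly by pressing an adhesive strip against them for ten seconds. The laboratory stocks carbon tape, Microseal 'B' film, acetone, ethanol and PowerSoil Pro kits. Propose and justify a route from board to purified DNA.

The sample is gathered on a material chosen for not letting go. Any method that discards such a material before lysis relies on an extra recovery step, whose failures will be mistaken for scarcity.

Here, that step would be soaking the strip in acetone or ethanol and extracting the dried residue. With adhesive PCR film this can eliminate the signal, by an unknown mechanism, so both kinds of board could falsely appear free of mould.

The strip should therefore be bead-beaten directly, which yields approximately as much DNA as pipetted spores if the adhesive remains whole. Choose Microseal 'B', because carbon tape sheds clumps of glue and can give no signal. Fold 3 × 1 cm loosely into a bead tube containing 800 µL of lysis buffer. Give it two sets of three 45-second cycles at 4.5 m/s, icing after each, then purify. Verify recovery for the creamery's moulds by comparing spiked film with equal aliquots extracted alone.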